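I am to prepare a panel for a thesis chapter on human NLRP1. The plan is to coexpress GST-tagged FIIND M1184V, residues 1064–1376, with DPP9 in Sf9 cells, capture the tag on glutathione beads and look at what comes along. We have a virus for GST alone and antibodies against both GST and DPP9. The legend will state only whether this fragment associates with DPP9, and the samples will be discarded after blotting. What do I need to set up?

These constructs ring a bell. In Sf9 cells, this FIIND pulls down DPP9 and coelutes with it, yet SEC–MALS shows essentially bare DPP9 dimer. Free UPA is in short supply, and coexpressing SUMO–UPA gives the ternary complex. Labs differ on that result, so anyone building the complex should check their own material by SEC–MALS with and without the extra UPA.

But my legend claims only association. Monomeric FIIND binds DPP9 by itself, and a controlled pull-down can show that the two associate whether or not a free UPA joins them. Adding SUMO–UPA would just put another component into a question about two proteins. The ordinary procedure is the right one.

1. I will infect matched Sf9 cultures with GST–FIIND plus DPP9, GST plus DPP9, and DPP9 alone. The last two will reveal any sticking to the tag or the beads.
2. I will harvest them together, lyse equal amounts of cells in the same cold, mild buffer, clarify the lysates and save an input sample from each.
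3. Each lysate will be mixed with the same volume of glutathione beads for about an hour at 4 °C.
4. I will wash all the beads quickly and identically, since a weakly bound partner can be lost during long washes.
5. After eluting with reduced glutathione, I will run inputs and eluates side by side and blot for GST and DPP9. The inputs should contain comparable DPP9, and the GST control should capture at least as much bait as the test sample.
6. I will repeat the experiment with independent infections.

If DPP9 is reproducibly enriched with GST–FIIND over both controls, the legend will read "FIIND M1184V associates with DPP9." That is all the chapter needs, so I am going ahead with the standard pull-down.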